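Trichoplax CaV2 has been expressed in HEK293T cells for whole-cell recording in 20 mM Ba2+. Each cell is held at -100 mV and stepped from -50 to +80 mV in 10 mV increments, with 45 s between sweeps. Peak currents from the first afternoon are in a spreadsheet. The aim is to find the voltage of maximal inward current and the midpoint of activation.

The usual approach plots each peak against its test voltage, assuming that every sweep samples the same available channel population. For Trichoplax CaV2 in Ba2+, that assumption fails: current shrinks with successive pulses, even after 60 s rests at -100 mV.

To see the consequence, write the peak on sweep n as

I(n) = A(n) × Gmax × m(V) × (V - Vrev),

where Gmax is maximal conductance, m is fractional activation, Vrev is the apparent reversal potential, and A is the fraction of the original response remaining.

In an ascending series, V rises as A falls. Dividing by driving force therefore gives a curve shaped by A × m, when we wanted m alone. Later steps read low, probably pulling the peak and midpoint negative. Normalizing cannot remove a factor that differs at every point.

We need A to be constant. Waiting does not achieve that, but a brief, strong hyperpolarization does. This part is empirical, since the mechanism is unknown and the settings may not be optimal. Record again as follows.

1. Take a short baseline at -100 mV.
2. Apply -200 mV for 50 ms in every sweep.
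3. Jump directly to the test voltage, covering -50 to +80 mV across sweeps. Try 200 ms, making sure the current peaks.
4. Return to -100 mV for 30 s.

Next, test whether A is constant. At a fixed voltage, the other terms cancel, so I(n)/I(1) = A(n)/A(1). Repeat a +10 mV step with and without the prepulse and plot this ratio against n. With the prepulse, it should stay near one. Monitor leak, because -200 mV can stress the seal, and seek another cause if the decline persists.

Finally, read the peak voltage from the new curve, calculate G = I/(V - Vrev) away from reversal, and fit G/Gmax = 1/[1 + exp((Vhalf - V)/k)], where k is the slope factor. Expect a peak near 0 mV and Vhalf near -10 mV.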